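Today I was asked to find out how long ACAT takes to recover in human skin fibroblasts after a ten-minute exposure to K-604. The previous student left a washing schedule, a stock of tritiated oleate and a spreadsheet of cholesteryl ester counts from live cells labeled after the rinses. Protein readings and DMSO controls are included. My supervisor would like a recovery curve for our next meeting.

Even ten minutes lets cholesterol pool around the inhibited enzyme, so live-cell counts will overshoot and flatter recovery. Protein normalization won't fix that. I need to make cholesterol equal and plentiful. At each washout time I'll solubilize fresh cells in 2.5% CHAPS buffer, put 10 µL into 100 µL taurocholate–phosphatidylcholine micelles with 1.8 mM cholesterol, and assay with radiolabeled oleoyl-CoA for ten minutes at 37°C. I'll graph ester per mg protein as a percentage of matching DMSO wells. K-604 inhibition should survive this handling, which I'll verify with an unwashed dose series.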